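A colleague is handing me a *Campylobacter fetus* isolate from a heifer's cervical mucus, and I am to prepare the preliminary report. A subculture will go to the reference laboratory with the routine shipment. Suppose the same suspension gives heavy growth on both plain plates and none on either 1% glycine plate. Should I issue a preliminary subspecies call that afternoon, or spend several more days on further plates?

A hurried decision to distrust every glycine result would delay warning the veterinarian about a possibly notifiable infection. I should think about which result actually causes the trouble.

The trouble comes when an isolate grows at 1% and is named *fetus* on that basis. Mammalian strains of *venerealis*, intermedius among them, can grow there too, though this rests on little evidence and its frequency is unclear.

My isolate would have failed at 1%, so tolerance would not come into it. Heavy growth on the plain plates would show that the inoculum was alive and the incubation suitable. That is the ordinary pattern for presumptive *venerealis*. Raising the cutoff would give me the same answer, so I would gain nothing by waiting for plates with more glycine.

This is still a bovine reproductive isolate, and I will request genetic confirmation on the shipment form. That need not hold up a preliminary result. If the plates read as supposed, I will report presumptive *C. fetus* subsp. *venerealis* that afternoon.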